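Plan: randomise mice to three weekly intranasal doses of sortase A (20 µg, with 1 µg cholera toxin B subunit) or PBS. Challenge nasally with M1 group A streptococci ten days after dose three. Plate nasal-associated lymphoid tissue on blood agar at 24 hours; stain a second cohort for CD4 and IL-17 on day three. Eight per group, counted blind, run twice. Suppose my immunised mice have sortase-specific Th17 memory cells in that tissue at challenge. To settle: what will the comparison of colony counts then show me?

If this experiment misled despite clean controls, the likeliest hidden step would be attribution. The immunised mice receive both sortase A and cholera toxin B, while the controls receive neither, so lingering adjuvant-driven innate activity could pass for specific protection. CD4 and IL-17 staining would not expose this, because it does not identify the antigen recognised. However, 1 µg of B subunit would have to sustain substantial antibacterial activity ten days after the last dose. A small contribution is possible, but it is unlikely to explain a large reduction.

A false negative could arise if the antigen were inaccessible. Sortase A sits at the membrane beneath the cell wall, where antibodies reach it poorly. That matters little to Th17 cells, which recognise peptides presented after bacteria are ingested and digested. The neutrophils they recruit need not recognise sortase at all.

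The remaining concern is whether 24 hours is too early. It would be for a primary response, but the memory cells are already in the tissue being infected and sampled. They can release IL-17 within hours of antigen presentation, leaving time for neutrophil recruitment and killing, while the PBS mice still depend on innate defences alone. Staining on day three does not imply that the response takes three days to begin.

The immunised mice should therefore yield clearly fewer beta-haemolytic colonies per nasal-associated lymphoid tissue at 24 hours than the PBS mice, probably without complete clearance. This would show that the sortase A and adjuvant regimen reduces early M1 colonisation, consistent with local Th17 recall. Formally claiming antigen specificity would take an adjuvant-only group, and claiming Th17 dependence would take CD4 depletion and IL-17 neutralisation, but the planned comparison stands as a test of protection.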